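When does a total mislead? In fruit fly brains, some regions are markedly larger in males, but they ignore the traditional anatomical boundaries. Measuring the standard compartments mixes them with other tissue and overlooks the strongest sex differences.

In trypanosome parasites, feeding carbon-13 acetate leaves total fatty acids looking unlabelled even though synthesis is active. The new molecules are probably swamped by a large pool, partly scavenged from serum. In both cases, an informative fraction is measured along with much else.

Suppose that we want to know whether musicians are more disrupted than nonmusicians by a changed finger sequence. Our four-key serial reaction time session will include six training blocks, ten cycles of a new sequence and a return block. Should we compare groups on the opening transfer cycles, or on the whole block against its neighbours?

The opening cycles are our informative fraction. Adaptation begins within two or three repetitions, and readjustment on return takes about as long. Whole blocks therefore probably understate disruption from both sides, and could hide a group difference. Take the first option.

1. Plot median correct reaction time per cycle for each group.
2. Calculate initial cost as a prespecified early window minus the final training cycles. Two cycles is an unvalidated default.
3. Calculate adaptation as early minus late transfer, subtracting the equivalent training difference.
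4. Score recovery separately, keeping the first three return cycles out of any baseline.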